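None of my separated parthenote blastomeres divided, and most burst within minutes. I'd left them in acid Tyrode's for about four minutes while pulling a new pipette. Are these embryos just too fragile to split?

No, the four minutes in acid Tyrode's almost certainly killed them. The zona usually dissolves within 15 to 60 seconds, after which the acid damages the membranes. Parthenotes can normally be split successfully.

Next time, pull and fire-polish spare pipettes first. Treat about five embryos at once, watch continuously, and move them through three drops of M2 with BSA as soon as the zona disappears. Let them recover for 15 minutes, then separate them gently in calcium- and magnesium-free medium.

Leave a few zona-free embryos unsplit as controls. If only the split ones burst, your pipette is probably too narrow or rough. If both do, switch to 0.5% pronase at 37°C for a few minutes, and wash thoroughly.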